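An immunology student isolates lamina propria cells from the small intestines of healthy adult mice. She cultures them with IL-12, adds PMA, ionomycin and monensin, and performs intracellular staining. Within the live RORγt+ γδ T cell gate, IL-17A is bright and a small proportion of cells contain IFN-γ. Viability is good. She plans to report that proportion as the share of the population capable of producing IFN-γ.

**Question 1. Does her percentage capture the population's capacity?**

It is probably an underestimate. Although IL-12 is the textbook inducer of IFN-γ, IL-23 uncovers more producers among these particular cells. Most of the extra responders make IL-17A as well, whereas the frequency of IFN-γ+IL-17A− cells changes little. Her total is therefore likely to be low and weighted toward single producers. The cells may favour IL-23 because they keep their type 3 programme, with its IL-23 receptor, even after turning on Tbet. Dropping priming would be worse, since PMA/ionomycin or anti-CD3 by itself draws out hardly any IFN-γ.

**Question 2. How should she repeat the measurement?**

She should first give the cells 3 hours with 40 ng/mL mouse IL-23 in complete medium at 37°C, with no transport inhibitor. She then adds PMA, ionomycin and GolgiStop (monensin) to final concentrations of 50 ng/mL, 750 ng/mL and 1 µL/mL, respectively, and waits another 3.5 hours. A cold PBS wash is followed by viability and surface staining, then intracellular staining for IFN-γ, IL-17A and RORγt.

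Each preparation also supplies a monensin-only well and an unprimed PMA/ionomycin/monensin well. Since the evidence favouring IL-23 is still slight, she should include a well primed with 20 ng/mL IL-12 on the same timetable to see how much the choice matters.

**Question 3. What should she calculate, and how will she know priming worked?**

She adds the IFN-γ+IL-17A+ and IFN-γ+IL-17A− counts, divides by the live RORγt+ γδ T cell count, multiplies by 100 and subtracts the monensin-only percentage. Her report should give both subsets and describe them as inducible under the named stimulus.

Successful priming gives distinct double producers with IL-23 and negligible IFN-γ in the unprimed well. Bright IL-17A shows only that the cells were activated. Should IFN-γ be missing, she must verify that her IL-23 is active and that the cells express Tbet, which the response requires.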